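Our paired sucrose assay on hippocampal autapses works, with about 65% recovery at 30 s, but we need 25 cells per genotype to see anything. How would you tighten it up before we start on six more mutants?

I'd start with solution delivery and how you measure the charge, since errors in both responses compound in the ratio. First, run three pairs per cell in about six wild-type cells, resting two to three minutes between pairs. Large scatter within cells points to technique, whereas consistent cells that differ from each other point to biology, provided their series resistances are similar.

1. Standardize delivery. Apply 500 mM sucrose for about 5 s through a wide barrel covering the whole island, with computer-timed valves and fixed position and reservoir height. Check exchange daily with an open pipette tip, and hold temperature constant.

2. Fix the analysis. Integrate the transient after subtracting the steady-state current, using one script, blind to genotype. Charge is less sensitive to exchange speed than peak amplitude is.

3. Set exclusions beforehand. Reasonable limits are series resistance below 10 to 12 MΩ with under 20% change, compensated about 70%, and leak below 200 pA. Set a minimum first response too, and report exclusions by genotype. Measure series resistance with a 5 mV step just before each puff, because sucrose itself can raise it and shrink the second response. The rise may be small on your rig, so check whether cells with larger rises recover less. Treat the ratio as relative recovery between genotypes with similar response sizes and resistance changes, since it can understate the fraction refilled.

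4. Average two or three pairs per cell, provided the first response returns to within about 10% of its original size.

5. Choose the interval deliberately. Recovery of 65% is already near the most sensitive point for detecting a rate change in a single exponential, so keep 30 s. Add a 3 to 5 s interval if you expect an effect on fast refilling.

6. Control for culture. Interleave mutants with littermate or rescue controls on the same days, within a narrow age window, across at least three cultures, and include culture in the statistical model.

Then recalculate power. Cutting the standard deviation by 30% halves the cells required, although 25 per genotype is quite ordinary for this assay. If the scatter proves biological, use more cultures with fewer cells each. If your mutants are lentiviral rescues, running two or three against one shared control will probably save the most time.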